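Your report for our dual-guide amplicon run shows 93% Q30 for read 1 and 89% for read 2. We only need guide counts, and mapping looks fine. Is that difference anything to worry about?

No, that difference is normal, and both figures are fine for guide counting. Read 2 usually scores a few points lower on Illumina instruments because it is sequenced later, after the clusters have been regenerated from the opposite strand. With mapping looking good, there's no reason to resequence.

Go ahead with the counts. Extract each guide by its expected position, or by the flanking constant sequence if you used staggered primers. Skip aggressive quality trimming, which can shorten guides and lose usable reads. Exact matching is a good default, and allowing one mismatch will recover a few more reads, provided each still identifies only one guide.

Three checks on the count table will tell you more than Q30 does:

1. Check how many read pairs have both guides assigned. Roughly 70% or more is generally comfortable, and a slightly lower rate for the second guide is expected.
2. Check that the two guides form a pair you designed. Recombination during lentiviral delivery or PCR can swap partners even when both reads map perfectly, so discard unintended combinations. In an all-by-all library, swaps also produce valid pairs, so this check won't reveal them.
3. Check depth and evenness in your plasmid or starting sample. A median of a few hundred reads per construct is a usual target, and constructs starting below about 30 are best dropped because their fold changes are noisy.

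Use the same matching settings for every sample, so that the small loss from read 2 largely cancels in the comparisons. For the next run, you can keep the same loading concentration and PhiX percentage.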